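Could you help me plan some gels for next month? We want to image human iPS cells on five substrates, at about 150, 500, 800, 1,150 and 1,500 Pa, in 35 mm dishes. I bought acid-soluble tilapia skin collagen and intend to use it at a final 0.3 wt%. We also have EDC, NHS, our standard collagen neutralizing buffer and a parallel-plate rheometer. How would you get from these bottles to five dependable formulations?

The natural first attempt is to neutralize the collagen and run a doubling series of EDC with NHS at half its concentration. That would promote cloudy fibrils, spend dishes on doses too low to set, and give an irregular calibration. Here is what I would do.

1. Above all, lock the NHS:EDC molar ratio at 0.1. Stiffness then grows steadily with EDC until it levels off.

2. Work between 22 and 100 mM EDC. A 10 mM gel will not hold up, and exceeding 100 mM buys little. For your five targets in ascending order, pencil in final EDC/NHS concentrations of 22/2.2, 37/3.7, 53/5.3, 77/7.7 and 100/10 mM.

3. Keep the collagen in dilute HCl at pH 3 and leave your buffer on the shelf. Make up fresh EDC and NHS in water with NaCl, so that every gel ends up with the same salt level and 0.3 wt% collagen.

4. Begin with calibration gels at 22, 50 and 100 mM EDC. Cool both solutions on ice, combine them, and shake about 20 times. Centrifuge for one minute at 1,000 rpm and 4 °C, then put the tube back on ice.

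5. Dispense 2 mL into each dish without delay and let it set overnight at 25 °C.

6. Wash with six changes of PBS, allowing 40 minutes for each.

7. After 24 hours, measure at 37 °C, expecting roughly 150, 800 and 1,500 Pa. Look for transparent gels about 1.5 mm thick whose storage modulus exceeds the loss modulus across the frequency sweep. Thin gels or erratic readings point to insufficient crosslinker.

8. Revise the five recipes by interpolating separately below and above 50 mM, since the upper segment is shallower. My middle three recipes are estimates, and all depend on a single collagen source, so repeat this whenever the lot, salt or pH changes.

9. Cast and wash the final set, coat it with vitronectin for attachment, and seed on top. These recipes do not cover embedding cells.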